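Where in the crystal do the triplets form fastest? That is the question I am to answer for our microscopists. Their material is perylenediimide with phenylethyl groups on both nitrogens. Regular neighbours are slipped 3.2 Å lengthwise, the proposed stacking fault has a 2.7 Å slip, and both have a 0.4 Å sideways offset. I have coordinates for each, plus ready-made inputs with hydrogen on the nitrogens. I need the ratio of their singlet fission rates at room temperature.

The coupling between the excited singlet and the triplet pair depends on side chains that hardly affect excitation energies. In computed dimers of this dye at the regular packing, cutting back to hydrogen or methyl loses about 40% of it. Good energies would tell me nothing about that error, and neither would agreement between those two caps.

Could it cancel in my ratio? No. At the 2.7 Å slip, ethyl gives about a quarter less coupling than hydrogen, and the two packings swap order when hydrogen becomes ethyl. My ready-made inputs could send the microscopists to the wrong site, and no common multiplier would repair them.

So I need to do the following.

1. I will keep at least ethyl, oriented as in the crystal. For the regular pair, that gets within about a tenth of the phenylethyl coupling.
2. Ethyl's accuracy at the fault geometry is less certain, so I will build that pair with ethyl and with whole chains. Slips and spacing must be identical, and the monomers prepared as for my final runs.
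3. I will calculate both couplings by nonorthogonal configuration interaction, using CASSCF(8,8) ground, excited singlet, triplet, cation and anion monomer states. Charge-transfer configurations go into both the singlet and the triplet pair.
4. If the values differ by more than I can accept, I will lengthen the cap until they agree.
5. For each site I will also obtain ΔE, the triplet-pair energy minus the singlet energy, and estimate the relative rate from the coupling V as V² exp(−ΔE/2kT). With 2kT near 0.05 eV, a rise of several hundredths of an electronvolt can wipe out the benefit of a nearly doubled coupling.

I will rebuild the inputs with ethyl today, and name a faster site only if its lead exceeds the trimming error.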